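Dear student,

Antimycin A is meant to block respiration, so that biologists can see how cells manage without it. But heart-derived cells can stop dividing with one lot and carry on with others, while a stress marker rises equally with all. The reason is unknown, and returning to the same vial simply confirms the misleading result.

Likewise, analysts use a fucosidase extracted from kidney to find fucose in sugar chains. An overnight digest can indicate fucose where there is none, probably through a stray enzyme in the preparation. In either case, a property of one supply is mistaken for a fact about the specimen. That brings me to your proposal.

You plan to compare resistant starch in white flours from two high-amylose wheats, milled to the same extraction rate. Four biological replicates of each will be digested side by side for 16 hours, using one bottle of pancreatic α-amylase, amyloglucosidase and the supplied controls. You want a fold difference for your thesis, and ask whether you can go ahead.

Your number would rest on one manufactured batch, whose unmeasured qualities never enter the error bars. Your bottle is like that antimycin vial, and your controls may be as uninformative as the stress marker. Like the fucosidase, it is also a tissue extract given all night to act, although we have no evidence of a similar contaminant. You could exaggerate or miss a difference between the wheats.

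In wholemeal, merely changing the α-amylase lot can double the reading, and by affecting flours unequally it can alter side-by-side ratios. Kit controls and purified starch show almost nothing. White flour hasn't been tested, so I only suspect trouble, but the check must use your actual flours, since a pure standard could miss it.

Please add a second lot before you begin. Run both flours with each lot several times, keeping everything else fixed, and calculate the dry-weight ratio for each. If they agree, quote the fold difference. Otherwise, put both in the thesis and claim no more than they jointly allow.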